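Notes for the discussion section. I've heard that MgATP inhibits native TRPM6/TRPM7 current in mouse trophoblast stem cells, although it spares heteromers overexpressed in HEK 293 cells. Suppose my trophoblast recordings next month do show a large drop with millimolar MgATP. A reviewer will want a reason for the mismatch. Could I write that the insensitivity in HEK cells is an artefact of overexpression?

That would overstate it. I can say firmly that native TRPM6 protects partly, raising the IC50 from 1.5 to about 3.2 mM. Overexpression is only a candidate explanation, since species and cell type differ too, and perhaps solutions. Native cells might also mix heteromers with TRPM7 homomers, or free Mg2+ might add inhibition. Side-by-side recordings in identical solutions would show whether the channels really differ. I'll interleave 0 and 5 mM calculated MgATP with 2.7 mM EDTA, expecting about 30% to remain, refit if it doesn't, and describe the cause as unresolved.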